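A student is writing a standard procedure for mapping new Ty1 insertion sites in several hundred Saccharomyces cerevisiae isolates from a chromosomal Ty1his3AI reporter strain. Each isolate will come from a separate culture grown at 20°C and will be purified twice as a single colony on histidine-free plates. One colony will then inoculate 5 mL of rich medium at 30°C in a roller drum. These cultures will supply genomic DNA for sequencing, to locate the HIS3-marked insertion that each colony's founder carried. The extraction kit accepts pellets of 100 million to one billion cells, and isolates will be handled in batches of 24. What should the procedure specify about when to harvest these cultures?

The usual overnight yeast culture suits genomic DNA work because the sequence of interest is stable, is shared by nearly every cell and does not depend on growth phase. Your insertions fit that description. An integrated HIS3-marked element is inherited with its chromosome, and two rounds of colony purification give you an essentially clonal inoculum.

Further transposition is the obvious thing to consider, since the reporter is still present. However, Ty1 transposition is much lower at 30°C than at 20°C, and marked events are rare even in the cold. Any new insertion in a culture started from a whole colony would occupy a tiny fraction of the cells, while the founder's would be in almost all of them. Harvesting early would gain you nothing here.

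Loss of the marker without selection is similarly unimportant. Recombination between the element's long terminal repeats can remove HIS3, but far too rarely to matter over roughly ten generations. Growth phase affects coverage slightly around replication origins without moving an insertion junction. Cell walls toughen in prolonged stationary phase, but ordinary overnight cultures lyse well with yeast protocols, so a batch of 24 need not be matched in density.

That leaves the kit's capacity. An overnight culture in rich medium typically holds 100 to 200 million cells per mL. The whole tube would approach the upper limit, whereas 2 mL gives about 200 to 400 million, with room for variation either way.

Specify: "Grow overnight at 30°C, about 16 to 24 hours, until densely turbid, then pellet 2 mL for extraction." Each batch can be harvested together at a convenient point in that window. I am confident this routine harvest will recover the founders' insertion sites.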